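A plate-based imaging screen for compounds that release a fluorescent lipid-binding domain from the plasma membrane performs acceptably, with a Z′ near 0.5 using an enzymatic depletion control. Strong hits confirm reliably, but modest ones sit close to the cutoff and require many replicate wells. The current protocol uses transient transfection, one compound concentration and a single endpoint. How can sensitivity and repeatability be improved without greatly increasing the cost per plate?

Replace transient transfection with a stable line expressing the sensor at a low, uniform level. Variable expression is probably your largest source of noise, and excess sensor both raises cytosolic background and shields the lipid. Use lentivirus at an MOI below 0.3 or a safe-harbor insertion, sort a narrow, dim population and freeze a large bank. Dropping transfection reagent should also lower running costs. To check the likely gain first, reanalyze existing images using only dim cells.

Next, make the sensor easier to displace. A Z′ based on enzymatic depletion shows that you can detect near-complete release, but says little about sensitivity to competition. If the domain is a tandem or binds very tightly, compare a single domain or weaker mutant, choosing by how well it separates a few modest hits from vehicle. You could also run your depletion enzyme weakly enough to leave intermediate labeling, since lipid-binding compounds may release more sensor when there is less spare lipid. This may not help in your cells, so pilot it against inactive enzyme and keep it only if those hits separate better.

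Coexpress a lipid-independent membrane marker in another color, preferably a transmembrane one, since polybasic anchors can themselves be displaced. Calculate the membrane-to-cytosol ratio per cell, exclude rounded or dying cells and take the median of a few hundred per well. Imaging the same fields before and after addition removes much of the remaining well variation for only extra microscope time. Choose the endpoint from a pilot spanning about 5 to 120 minutes, which is worth doing even if you must fix the cells.

Scatter at least 16 vehicle wells across each plate, match DMSO throughout and correct for row and column effects. Include a confirmed hit at a concentration giving about 30% release, so you monitor performance where it matters.

Finally, loosen the primary cutoff and retest the top few percent at three or four concentrations in duplicate on another day. Dose dependence is more convincing than further replicates at one dose. If you can't make a line yet, start with expression gating and baseline imaging, using one bulk transfection for all plates.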